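# Choosing face size for EEG identity responses

In fast periodic visual stimulation EEG with about two minutes per condition, shrinking faces to 3° tall weakens the identity response enough that it often goes undetected. If you shrink faces to make fixation irrelevant, ordinary observers can look impaired. Most reach significance at some fixation positions but not others, and only about one in seven does so at all of five positions. The base response almost always stays significant, so it gives no warning.

Fine detail may be hard to extract in one glance. Alternatively, small images may produce a weaker scalp signal despite intact discrimination. Larger faces help either way.

This holds for young adults viewing cropped, neutral faces at 6 Hz. Small faces probably weaken responses in similar designs, but the size needed may change with recording length or population.

## Procedure

1. Make faces about 6.7–12° tall. Detection roughly levels off at 6.7°, although about a third of people still miss significance at one or more of five positions.
2. If only one condition is feasible, use 6.7° with fixation just below the nasion. This detects most people's responses, though its superiority over other positions isn't established.
3. For a workable analysis with a new identity every seventh image, pool occipitotemporal electrodes and sum identity harmonics one to nine, omitting the seventh. Require z > 1.64 against neighboring frequency bins for each person and condition.
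4. To explore fixation preferences, record with fixation on each eye, below the nasion, on the nose and on the mouth. Set aside sizes where most people fail somewhere. Flag positions whose baseline-corrected amplitude exceeds the person's median at that size by more than 2.5 scaled median absolute deviations. Noise can mimic a preference, so accept only those that repeat.
5. Before calling someone a weak discriminator, check whether the failure repeats. If it does, first try other positions, recording twice at each.

## Deciding on a size

If you already use about 12° with fixation below the nasion, keep it. Faces as small as 3° are adequate for confirming visual synchronization alone.

If your identity experiment requires faces below 6.7°, pilot them in 8–10 people, interleaving four one-minute trials at your size with four at 8.5°. Keep your size if identity amplitudes and individual z-scores are similar. If they are clearly lower, enlarge the faces, or record longer if four trials recover responses that two miss.

Otherwise, use faces about 7–12° tall with fixation just below the nasion, which costs almost nothing.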